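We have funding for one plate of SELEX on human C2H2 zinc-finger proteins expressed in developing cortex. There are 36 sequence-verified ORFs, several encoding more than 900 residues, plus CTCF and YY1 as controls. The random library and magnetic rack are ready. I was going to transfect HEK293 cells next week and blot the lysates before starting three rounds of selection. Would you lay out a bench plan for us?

Replace next week's transfections with cell-free expression in wheat germ extract. That choice is likely to matter more than anything else here. Plan on motifs for about half your candidates, where HEK293 lysate might deliver a third as many. An E. coli kit would probably deliver fewer still. Human cells offer native folding, but that does not translate into better odds for these arrays.

**Build the constructs.** Move the ORFs into an SP6 wheat germ vector carrying N-terminal eGFP. For the long proteins, also clone the finger array alone.

**Make the protein.** Use a high-yield coupled transcription-translation kit. At 5 µL per selection per cycle, your three rounds need 15 µL for each selection. Check fluorescence or blots only to catch absent expression, because a bright sample with a perfect band may still give nothing.

**Load the beads.** For each selection, bind anti-GFP antibody to 1 µL of protein G magnetic slurry. Give beads and plates 15 minutes in BSA, then wash. Let the protein attach for one hour at room temperature, and wash off the extract and template DNA.

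**Select and amplify.** Incubate with library for one hour in a gentle, zinc-supplemented buffer at pH 7 with about 140 mM KCl, then wash thoroughly. After every PCR, add fresh primers and nucleotides for one more cycle, and digest single-stranded DNA with mung bean nuclease.

**Assess the motifs.** Confirm them with a different assay if possible, and otherwise with a replicate. A recognition-code match is encouraging but not required, and different subsets of fingers may give several real motifs.

**Revisit the failures.** This is the time for lysate, although some candidates may have no sequence preference.

My yield estimates are loose, since source effects are hard to separate from construct and protocol effects. To test them, use spare wells for your controls and a few candidates made both ways, and tally reproducible motifs.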